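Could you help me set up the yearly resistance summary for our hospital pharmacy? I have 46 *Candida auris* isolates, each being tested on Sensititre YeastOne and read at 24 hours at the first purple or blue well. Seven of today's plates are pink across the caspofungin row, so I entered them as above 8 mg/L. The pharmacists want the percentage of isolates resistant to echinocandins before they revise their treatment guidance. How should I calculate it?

Reread those seven plates before counting. Wild-type *C. auris* can turn every caspofungin well pink even while inhibited, which would inflate your percentage. Using a magnifying mirror, take the lowest concentration with about 50% less growth than the drug-free control, whatever its color. Keep "above 8" only if no well qualifies.

Then read micafungin and anidulafungin by color for all 46 isolates. Send any with either MIC above 0.25 mg/L for *FKS1* sequencing, and count confirmed and suspected resistance separately. Growth reading is off-label, so verify it against sequenced isolates first.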